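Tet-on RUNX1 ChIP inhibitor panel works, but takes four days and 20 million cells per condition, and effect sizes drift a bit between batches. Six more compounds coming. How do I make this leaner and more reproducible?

I'd keep the assay that works, cut it to about 5 million cells per condition, and bank fixed pellets so that each replicate of the whole panel goes through ChIP together.

1. Test the smaller scale first. Run 2, 5 and 10 million cells with vehicle and your best inhibitor, and take the lowest input that preserves the effect size. Recheck shearing, since it changes with cell concentration.

2. Standardise induction, the likeliest source of drift. Start each replicate from the same frozen bank, keep density and serum lot constant, and use single-use dox aliquots. Induce one large culture and split it for treatment.

3. Fix identically, for example in fresh 1% methanol-free formaldehyde for 10 minutes, then quench, wash and store pellets at -80°C. Stagger dosing so that exposure times match.

4. Shorten the handling. Use magnetic beads in strip tubes with one antibody lot, incubate overnight, then wash, reverse crosslinks for about four hours at 65°C with proteinase K, and purify. That takes two days from pellet to DNA.

5. Put vehicle and a reference inhibitor in every batch. With the six new compounds, that makes eight conditions, or 40 million cells per replicate. Run three independent replicates and compare each compound with its own batch's vehicle.

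6. Screen by qPCR at three or four bound sites and two negative regions, and sequence only the interesting compounds. For sequencing, add a fixed proportion of spike-in chromatin before the IP, because depth normalisation can hide a global loss of binding.

Save a little of each culture for a quantitative blot of nuclear RUNX1, since a compound that lowers transgene expression will look like a binding inhibitor. Some, such as CBP/p300 inhibitors, may instead raise it and hide weaker binding, and spike-ins correct neither effect. If a compound shifts the level, induce that arm separately, titrating dox to match vehicle on the same schedule.

If drift persists despite even expression, include an aliquot of one large chromatin prep in each run to separate IP variation from culture variation.

If many more compounds are likely, CUT&RUN on about 500,000 cells is worth piloting, though you would need to revalidate your antibody and reference inhibitor.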